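A heavy inoculum can hide a bacterial mutant's effect on gnotobiotic mosquito larvae. In Aedes aegypti reared on sterile fish food, E. coli fatty acid β-oxidation knockouts bring as many larvae to adulthood as wild type at about 10⁸ CFU/mL. From a low inoculum they fall short of wild type, although they multiply similarly and colonize the larvae: expect only about half to two-thirds of larvae to become adults. Inoculating heavily to give mutants a fair chance would make this pathway look dispensable, and retesting only high-dose hits would never reveal the mistake.

Why dose matters is not established. A heavy inoculum may supply enough bacterial metabolites to make up for the missing pathway. Alternatively, it may bypass an early lag in colonization, although the mutants' normal growth weighs against this. The same approach works either way.

1. Test strains from a low inoculum, keeping about 10⁸ CFU/mL as a comparison. Include wild type at both doses, and axenic controls.
2. Settle the low dose in your own system. A nominal 10³ CFU/mL exposes the defect, but treat it only as a starting value. Plate the inoculum to verify what you deliver, and check that wild type reliably supports development. If it does not, raise the dose.
3. Score the proportion reaching adulthood, along with stalling, deaths and timing. Rearing larvae singly on equal rations and checking daily for 14 days is a workable setup.
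4. Count CFU in the water over time and in larvae, including fourth instars. Adult numbers alone cannot distinguish poor colonization from poor metabolic support, and ΔfadE reportedly fails to colonize from a reduced inoculum under other conditions.

The masking holds for ΔfadE and ΔfadH in E. coli MG1655. Whether it extends to other pathways, natural symbionts or other diets is open, so compare doses in those cases too. A heavy inoculum does not hide every defect: E. coli that cannot divide bring only about half of larvae to adulthood, with a delay, even at about 10⁸ CFU/mL. A low inoculum is not a fair test of such a strain's metabolism.

If a defect appears only at low dose and bacterial counts are normal, screen low and confirm the gene's role by complementation. If counts are also low, resolve growth or colonization before claiming a metabolic role, trying an intermediate dose first. If the doses agree, there is no sign of masking for that strain. Never call a pathway dispensable from the high dose alone.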